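Cell biologists reasonably expect a colony-forming cancer line to grow in soft agar containing full serum. Yet several earlier days in low serum can, for unknown reasons, leave the wells almost empty, although nothing is wrong with the agar.

Likewise, predatory bugs offered only caterpillars eat far fewer if they have just spent two days on rich moth eggs, probably because they have reserves. In both assays, earlier nourishment shapes performance under identical test conditions.

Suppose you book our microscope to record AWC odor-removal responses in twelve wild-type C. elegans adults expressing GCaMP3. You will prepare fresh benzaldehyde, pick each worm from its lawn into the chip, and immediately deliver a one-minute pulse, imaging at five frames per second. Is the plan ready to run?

Here too, the subjects bring their last meal into the assay, with the lawn in place of the serum or moth eggs. The size of the effect is peculiar to AWC: freshly fed adults can show no clear response at all. You could spend your booking troubleshooting working valves.

We recommend a pilot first, since the cause is unsettled and not every laboratory sees this. Keep separate groups of at least ten worms on food-free plates for 0, 15, 30, 60 or 120 minutes. Compare odor removal with buffer-only switches, because long fasts may increase spontaneous activity. Adopt the shortest wait that gives dependable responses, and match the time from lawn to stimulus for every animal.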